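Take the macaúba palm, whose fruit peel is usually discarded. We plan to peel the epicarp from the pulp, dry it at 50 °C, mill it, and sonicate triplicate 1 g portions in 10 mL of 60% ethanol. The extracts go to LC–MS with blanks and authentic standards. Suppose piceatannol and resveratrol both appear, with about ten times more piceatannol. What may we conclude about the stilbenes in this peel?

The obvious reading is that the peel contains both stilbenes and that piceatannol is much the more abundant of the two. Matching retention times and mass spectra to authentic standards supports the identifications, clean blanks exclude contamination from solvents or carryover, and the triplicates tell us how repeatable the extraction is. Quantifying each compound against its own standard accounts for their different responses in the instrument.

We might wonder whether our preparation created the imbalance, since stilbenes are sensitive to heat, oxygen and light. To reverse the ranking, drying and extraction would have to favor piceatannol more than tenfold, by destroying resveratrol, leaving it behind or converting it. None of these is likely. Drying at 50 °C is mild, and piceatannol, with its two adjacent hydroxyl groups, is the more readily oxidized compound, so losses would tend to narrow its lead. Both dissolve well in 60% ethanol and should be recovered to a broadly similar extent. Sonication can generate hydroxyl radicals, but the abundant ethanol scavenges them, leaving little chance of converting most of the resveratrol into piceatannol. Handling could move the ratio somewhat, but it is very unlikely to explain a gap this large.

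The straightforward reading therefore holds. We may conclude that this macaúba peel contains piceatannol and resveratrol, with roughly ten times more extractable free piceatannol in the dried material. We can report each as micrograms per gram of dry peel, with the spread across the three extractions, and describe this usually discarded tissue as a potential source of stilbenes, particularly piceatannol.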